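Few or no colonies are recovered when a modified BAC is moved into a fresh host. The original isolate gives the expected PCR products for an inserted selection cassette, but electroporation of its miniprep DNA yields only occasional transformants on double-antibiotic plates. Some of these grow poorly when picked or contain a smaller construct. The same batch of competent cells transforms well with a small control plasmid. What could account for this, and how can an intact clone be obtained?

The likeliest explanation is that too little intact BAC is getting into the cells. Large constructs transform far less efficiently than small plasmids, minipreps often contain little supercoiled BAC, and electroporation favors any deleted molecules. Prepare fresh DNA by gentle alkaline lysis and isopropanol precipitation, avoiding ordinary spin columns, vortexing and freezing. Wash well with 70% ethanol, then electroporate 1 to 2 µl into highly competent DH10B cells.

Selection may also be too harsh for a single-copy construct, which would explain the poor growth. Recover for 90 minutes in SOC and use about 12.5 µg/ml chloramphenicol and 15 to 25 µg/ml kanamycin, if those are the markers. Allow two days for colonies to appear.

Alternatively, the original isolate may be mixed or unstable. Junction PCR detects even a minority of correct molecules and says nothing about the rest of the BAC. Restreak it and compare digests of several colonies with the parent, ideally on a pulsed-field gel. If initially intact clones keep deleting, the insertion itself may be harmful, for example through transcription from the cassette into neighboring DNA.

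To distinguish these, prepare and electroporate the parent and modified BACs in parallel, plating on the backbone antibiotic alone and, for the modified BAC, on both drugs. If both BACs transform poorly, the problem is DNA quality or delivery. If the modified BAC gives colonies only on the single drug, patch them onto the second: growth implicates the initial selection, while failure suggests that they lack the cassette. If only the modified BAC gives scarce, sickly or deleted colonies on either plate, suspect the construct.

Pick small colonies as well as large ones, since deletions often grow faster, grow them at 30 °C, and freeze stocks as soon as a digest confirms them. If none stays intact, rebuild from the parent with the cassette reversed or followed by a transcription terminator.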